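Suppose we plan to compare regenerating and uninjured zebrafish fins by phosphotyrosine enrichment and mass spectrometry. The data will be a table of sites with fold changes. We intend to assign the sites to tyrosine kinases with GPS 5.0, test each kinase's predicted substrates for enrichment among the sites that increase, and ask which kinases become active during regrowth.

A predictor scores each site for each kinase, and a cutoff turns those scores into sets. Enrichment can separate two kinases only as far as their sets differ.

Let two kinases share S sites, with U more belonging to just one of them. Their Jaccard index is J = S/(S + U). If tightening retains a fraction a of the shared sites and b of the others, the index becomes aS/(aS + bU), which exceeds J whenever a > b. The strictest setting can therefore make kinases harder to separate.

This happens for human tyrosine kinases in GPS 5.0, but for zebrafish the direction has to be measured. Obtain unfiltered scores for known zebrafish phosphotyrosines and apply the loosest and strictest cutoffs. At each, record how many sites retain an assignment, compute J for every kinase pair, and flag values of about 0.5 or more. Kinases whose enrichment rests on shared sites all remain candidates.

If overlap falls or stays low, analyse the fins at the strictest cutoff with acceptable coverage. If it rises or stays high, analyse them at both.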